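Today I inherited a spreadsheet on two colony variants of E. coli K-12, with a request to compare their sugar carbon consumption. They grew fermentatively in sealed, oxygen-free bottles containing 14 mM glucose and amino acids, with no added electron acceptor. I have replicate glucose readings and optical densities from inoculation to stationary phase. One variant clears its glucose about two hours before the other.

Most people would start by multiplying glucose loss by six, and here I agree. I would hesitate with aerated Burkholderia or Pseudomonas, whatever their annotations said, because glucose can linger as gluconate and I would need to sum both. That oxidation passes electrons to a respiratory chain, however, and these E. coli are fermenting without oxygen. I will calculate 6 × [glucose(0) − glucose(t)] in mmol carbon/L for each bottle and compare the variants at matching times against replicate scatter. That total includes carbon released as fermentation products.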